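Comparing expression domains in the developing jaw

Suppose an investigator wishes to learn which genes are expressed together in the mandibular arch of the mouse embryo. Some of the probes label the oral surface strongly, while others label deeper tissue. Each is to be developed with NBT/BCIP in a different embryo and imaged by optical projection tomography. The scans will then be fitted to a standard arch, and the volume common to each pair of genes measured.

Composite maps are made by deforming each specimen until its anatomy matches a reference, carrying the stain along with it. An overlap therefore means only that signals from different embryos were assigned the same coordinates. In the stage 22 chick wing bud, landmark-based warping places dark Fgf8 stain in the mesenchyme, although the transcript is confined to the overlying ridge. Errors in the jaw could differ in size or direction, so the boundary needs its own control.

Select one epithelial marker and one for the mesenchyme immediately beneath. Map each in a few embryos, matching the heaviest staining and the thresholds of the main experiment. Verify on hybridised sections of the same stage that the markers lie in separate layers. Overlap found only in the maps is false, although this comparison does not reveal its cause.

Where maps and sections agree, retain the staining protocol. Otherwise, regard overlaps up to the false overlap's depth as unresolved, and try fluorescent tyramide, which gives tighter ridge maps in chick. With either stain, settle coexpression at touching layers on sections.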